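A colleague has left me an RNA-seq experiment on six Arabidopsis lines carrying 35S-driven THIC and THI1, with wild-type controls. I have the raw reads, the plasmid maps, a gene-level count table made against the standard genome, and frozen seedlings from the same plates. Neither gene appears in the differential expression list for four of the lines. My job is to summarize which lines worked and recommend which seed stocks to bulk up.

Reads from the transgene coding regions will have mapped to the native loci, so each count pools two sources, just as coding-region qPCR does. Plants with both constructs can have normal totals and more than ten times the normal free thiamin, apparently because native expression falls. Thiamin pyrophosphate (TPP) acts on the THIC riboswitch, and THI1 can drop despite having none. I will list those four lines as possibly active and high in thiamin until I have done the following.

1. Most importantly, I will add the constructs to the reference and count reads in transcribed regions unique to each. Wild type should have none. If coverage is poor or shared vector sequence makes assignment ambiguous, I will use qPCR across each gene's junction with the vector.
2. After normalizing for library size, I will scale totals to wild type and transgene signals to a weak, confirmed overexpressor. Those scales differ, so subtraction would be meaningless.
3. I will count reads in native-only untranslated regions. The evidence for repression is thin and indirect, and this tests it in our plants.
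4. I will confirm that the frozen tissue and RNA samples were taken at the same time of day. Then I will measure thiamin, thiamin monophosphate (TMP), TPP and the precursors HMP and HET by LC–MS/MS.
5. I will treat half of each extract with phosphatase. Treated minus untreated values give the phosphorylated pools. The molar sum of thiamin, TMP and TPP should match thiamin after treatment, which is total B1.
6. I will report free thiamin and total B1 separately. About nine-tenths of wild-type B1 is TPP, so a large thiamin gain may change the total modestly, or not at all if TPP falls.

I will bulk up lines with transgene reads and raised thiamin. Plentiful HET with little HMP would suggest a pyrimidine shortage. Absent transgene RNA together with wild-type metabolites would make me suspect silencing.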